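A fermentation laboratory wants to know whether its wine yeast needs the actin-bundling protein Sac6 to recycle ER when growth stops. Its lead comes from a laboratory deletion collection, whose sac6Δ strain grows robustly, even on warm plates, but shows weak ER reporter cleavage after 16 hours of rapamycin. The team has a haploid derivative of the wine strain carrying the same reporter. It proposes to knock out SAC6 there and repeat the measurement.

Begin with how the lead was produced. Sac6 loss normally compromises actin patches and growth at high temperature. Each passage of a sick strain enriches fitter variants, which may retain the screened defect. This robust copy is therefore probably suppressed, and the new knockout should be expected to be sick. Because reporter delivery needs living cells, overnight death would confound cleavage at any culture size. The steps follow from this reasoning.

1. A fresh deletion has had little time to adapt, so use it as the guide. Spot the collection strain, both parents and fresh knockouts in both backgrounds at 25°C and 37°C. Temperature sensitivity confined to fresh knockouts suggests suppression, although it identifies no mutation.

2. Survival sets the assay window, so count dead cells early and late in rapamycin. The expectation of death rests on qualitative evidence from other actin-patch defects. If the fresh wine strain stays viable, keep 16 hours.

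3. Otherwise, avoid chronic damage by removing Sac6 just before treatment. Build an auxin-inducible degron strain, start with 250 µM auxin for 90 minutes, confirm depletion, and add 200 ng/mL rapamycin. Pretreating with 250 µM CK-666 instead tests the related requirement for Arp2/3. Verify these doses in wine yeast, and include vehicle controls and auxin-treated cells without the degron.

4. Acute loss can also kill overnight, so read out early. ER degradation is too slow for that purpose. At zero and three hours, calculate 100 × (Atg11 puncta colocalized with Atg40)/(all Atg11 puncta). Expect roughly a tripling in laboratory controls, and look for a blunted rise after depletion.

5. Colocalization does not establish degradation, so assay a milder pathway mutant, such as myo5Δ, at 16 hours. Calculate free GFP/(free GFP + fused GFP), normalized to wild type.

6. General autophagy failure could also explain a defect, so confirm normal GFP-Atg8 cleavage or Pho8Δ60 activity before calling it selective.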